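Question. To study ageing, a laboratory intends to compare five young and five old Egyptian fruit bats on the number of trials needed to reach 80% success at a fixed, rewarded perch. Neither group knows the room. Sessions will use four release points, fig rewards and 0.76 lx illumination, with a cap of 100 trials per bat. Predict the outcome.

Model answer. The design asks complete novices to learn where one of their main senses is of little use. Such conditions may sustain an established habit while preventing a new one from forming, so that good and poor learners fail together.

Egyptian fruit bats probably rely on sight to learn where things are. On the limited evidence available, few or none of either age should be expected to qualify. Scores would pile up at the cap, concealing any effect of age.

Naive bats should learn the perch in the light, even though they can later reach it in near darkness. Train both groups at about 28 lx to 80% success on two consecutive days, and compare learning speed at that stage. Then keep the perch where it is, lower the light to 0.76 lx, and score retraining to the same criterion separately.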